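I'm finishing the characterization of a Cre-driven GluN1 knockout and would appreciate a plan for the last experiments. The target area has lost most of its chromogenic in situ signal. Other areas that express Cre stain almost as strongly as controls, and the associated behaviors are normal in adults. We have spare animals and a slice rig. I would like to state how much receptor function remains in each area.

A quick reading would label the well-stained areas intact, when as many as half their neurons, or thereabouts, might have no NMDA current. Recombination occurs cell by cell, chromogenic signal is nonlinear, and expressing neurons probably hide deleted ones in dense layers. Surviving function may also be sufficient for behavior. That rough figure has little evidence behind it and is neither a prediction nor a ceiling, so measure your line directly.

1. Choose areas with a Cre reporter. Places where Cre has never been active are of much less concern. Reporter counts can overstate knockout, because a reporter needs one recombination event and your gene needs two.
2. Sample every relevant layer and subfield, including those in the target area, where loss can also be uneven. Use several mutants and floxed controls at the behavioral testing age.
3. Clamp each neuron near −77 mV and collect spontaneous excitatory currents in a magnesium-free bath with 15 µM glycine and GABA receptor blockers.
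4. Apply 20 µM NBQX. Persistent slow events that 50 µM D-AP5 abolishes make the cell positive. Exclusively fast events that NBQX eliminates make it negative. This individual verdict matters most, because averaged currents cannot separate complete loss in some cells from partial loss in all.
5. Confirm that essentially all controls are positive and that negative cells had clear events beforehand. Compare the twenty largest events in two minutes of baseline, expecting faster rise and decay in negative cells.
6. Give negatives divided by cells tested, the number of animals and an exact binomial interval, allowing for clustering within animals. For a 95% margin d and expected fraction p, plan on 3.84p(1−p)/d² independent cells. With p = 0.5 and d = 0.2, that is 24.

State that your result concerns synaptic receptors. Describe any unrecorded, slightly paler area as possibly having substantial mosaic deletion, and report task performance as a separate finding.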